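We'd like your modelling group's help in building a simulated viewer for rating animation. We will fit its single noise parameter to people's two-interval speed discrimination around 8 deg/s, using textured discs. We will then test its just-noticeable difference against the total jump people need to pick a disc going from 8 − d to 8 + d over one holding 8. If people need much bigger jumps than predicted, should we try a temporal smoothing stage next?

You would be calibrating on a distance from a standard and validating on a range that extends to both sides of it. Since either limit of such a range can reveal the answer, the total overstates what must be discriminated. Any parameter added afterwards will absorb that mismatch and look like a discovery.

Your viewers could choose the disc that finishes faster, using a difference of d while you log 2d. Even comparing the changes within the two clips, which draws on four noisy estimates, predicts a jump 1.41 times the ordinary threshold. A correct noise parameter would thus seem too optimistic by about 1.4 to 2 times, and you would build in sluggishness that people may not have.

Try rescoring first. The human threshold comparable to your calibration is (end speed − 8)/8. Keep 8 as the denominator, since using the starting speed brings more inflation. At matched accuracy, divide this fraction by each person's ordinary Weber fraction and obtain a confidence interval. With independent Gaussian noise, your existing model predicts 1 for comparing ends and 0.71 for comparing changes. Consider smoothing only if the ratio is reliably greater than 1.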